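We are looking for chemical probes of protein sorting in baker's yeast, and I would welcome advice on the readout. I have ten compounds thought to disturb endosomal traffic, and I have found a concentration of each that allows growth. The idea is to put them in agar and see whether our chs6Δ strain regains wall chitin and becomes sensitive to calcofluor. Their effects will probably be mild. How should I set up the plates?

Most people would start with YPD and increase the calcofluor until something responds. However, YPD can hide modest chitin gains at 50 µg/mL, and 100 µg/mL can inhibit trafficking-impaired cells without any gain. Use synthetic complete agar instead, adding potassium phosphate, pH 7.0, to 70 mM to keep the dye soluble, then calcofluor to 50 µg/mL. Include compound-only and solvent-plus-dye plates. This advice rests on limited work with mutants, so first check that your plates distinguish chs6Δ apl6Δ from chs6Δ while sparing chs6Δ apl1Δ. Accept a compound only if measured chitin also rises.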